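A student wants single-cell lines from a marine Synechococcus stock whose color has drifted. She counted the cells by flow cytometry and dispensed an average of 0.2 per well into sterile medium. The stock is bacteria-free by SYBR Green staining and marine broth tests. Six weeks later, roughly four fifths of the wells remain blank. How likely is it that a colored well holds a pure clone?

Begin with how cells reach a well. Independently dispersed cells at concentration c, dispensed in volume v, give Poisson counts with mean λ = cv:

P(k) = λ^k exp(−λ)/k!.

If every cell grows, the blank fraction is exp(−λ). At λ = 0.2 that is 82%, which agrees with her plates.

Now allow r heterotrophic bacteria per cyanobacterium. A well starts free of them with probability exp(−λr). In mixed cultures, those clean wells often fail because lone cyanobacteria depend on heterotrophs. That problem calls for growing the cells on a filter above live helpers. Her stock, however, is bacteria-free, so r = 0, and the blank fraction shows that its cells grow unaided. Ordinary liquid dilution is appropriate.

The probability that an occupied well had exactly one founder is therefore

P(1)/[1 − P(0)] = λ exp(−λ)/[1 − exp(−λ)] ≈ 0.90.

She should expand several colored wells and run her routine purity checks. If 90% is not enough assurance, a second round at the same dilution raises it to about 99%.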